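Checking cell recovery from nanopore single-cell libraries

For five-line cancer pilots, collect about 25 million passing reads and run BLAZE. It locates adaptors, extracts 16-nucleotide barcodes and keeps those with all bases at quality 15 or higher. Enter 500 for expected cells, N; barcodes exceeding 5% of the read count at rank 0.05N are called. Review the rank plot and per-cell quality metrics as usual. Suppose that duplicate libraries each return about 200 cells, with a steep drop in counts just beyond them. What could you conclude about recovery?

BLAZE uses the expected cell number only to choose a reference barcode near the top of the ranking. With N set to 500, that is the barcode at rank 25, and the cutoff is one twentieth of its count. Nothing makes the program return 500 cells. It calls however many barcodes clear that cutoff, relying on cell-containing droplets having far more reads than empty droplets or barcodes created by sequencing errors.

Could a different guess have given a different answer? Entering 200 would move the reference to rank 10, and entering 1,000 would move it to rank 50. All three ranks lie among the well-covered cells on the upper plateau of the plot, where counts usually differ only modestly, perhaps by less than twofold. That shift would matter if many barcodes lay near the cutoff, as they do on a gradually sloping curve. Here, counts drop steeply just beyond the called cells, so the cutoff can move appreciably while adding or removing only a few barcodes. The guess would have to be several thousand before the reference itself fell off the plateau. There is no need to adjust N and rerun.

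Depth is also ample. Dividing 25 million reads by 200 gives roughly 125,000 per cell before losses to filtering and background, so ordinary cells would remain conspicuous even after the quality filter had discarded many of their reads.

You can conclude that each library recovered about 200 cells, and that this yield is reproducible between the duplicates. Report that number with the rank plot, the settings and the usual per-cell metrics. If 500 was the actual capture target, you achieved about 40% of it. To state recovery as a fraction of input, divide 200 by the number of cells loaded.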